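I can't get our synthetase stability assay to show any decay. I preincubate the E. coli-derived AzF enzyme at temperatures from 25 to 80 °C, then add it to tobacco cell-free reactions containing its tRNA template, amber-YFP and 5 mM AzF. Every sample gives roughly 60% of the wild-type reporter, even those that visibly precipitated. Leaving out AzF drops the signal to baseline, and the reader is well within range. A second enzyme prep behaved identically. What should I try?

Run a reaction with AzF but no added synthetase. My bet is that it will also give about 60%. Tobacco BY-2 lysate can incorporate AzF using the E. coli tyrosyl suppressor tRNA without added enzyme, probably because a host synthetase charges it, and that would hide any decay. An E. coli enzyme is unlikely to survive 80 °C well, and your no-AzF control shows only that the signal needs the amino acid. On the same plate, omit the tRNA template from one reaction, and run threefold dilutions of unheated and 80 °C enzyme down to about a thousandth of your usual dose.

If the no-enzyme reaction is bright and the signal needs the tRNA, try 0.2 to 1 mM AzF or less tRNA template to find a range where unheated enzyme clearly exceeds a matched no-enzyme control. Follow the loss of that increase with heating. Until you see such a gap, you have no evidence that either prep is active. Mass spectrometry can confirm AzF incorporation, but not which enzyme is responsible.

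Also check the full maps of your templates. Many suppressor tRNA plasmids carry the synthetase gene, and column cleanup of a PCR product does not reliably remove the parent plasmid. If yours carries it, use a synthetic tRNA-only fragment, or treat the amplicon with DpnI and gel-purify it. Check whether the lysate or master mix was supplemented with synthetase or came from a line expressing it, and replace shared stocks that could be contaminated.

If the no-enzyme reaction is dark, you are probably adding so much enzyme that a small surviving or refolded fraction saturates the assay. The 60% ceiling would then reflect tRNA supply or competition with termination. Choose a dose at which unheated enzyme gives a third to half of the maximum, and convert heated-sample signals to remaining activity using the dilution curve. Early rates will discriminate better than overnight endpoints.

For the repeat, heat identical aliquots for 10 minutes in a thermocycler with a heated lid, chill, and spin at about 16,000 g for 10 minutes. Assay equal volumes of supernatant so that aggregates cannot carry over and release active enzyme. If the lysate background will not go away, try O-propargyl-tyrosine if your enzyme accepts it. It may give less host background, but needs its own no-enzyme and no-analogue controls. Otherwise, measure tRNA aminoacylation directly, or use a dye-based thermal shift assay if an unfolding temperature is all you need.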